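How much of a reading belongs to the liquid that the target came in?

I've been reading about competitive antibody assays for vaccines. The preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by harming the antibody or coating antigen. A preservative-free standard escapes this, so each formulation needs a matching reference.

Then there's rapid Nanopore library preparation, where one extraction kit's elution buffer reportedly inhibits the reaction, with azide the suspect. Adding more DNA means adding more buffer, and the library can get worse. People cap the volume or transfer the DNA into water.

Each reaction is hampered by a passenger that nobody meant to test.

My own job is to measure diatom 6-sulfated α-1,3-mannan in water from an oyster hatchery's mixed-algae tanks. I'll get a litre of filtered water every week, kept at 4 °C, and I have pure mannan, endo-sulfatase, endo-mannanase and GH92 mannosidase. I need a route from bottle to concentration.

My passengers would be the polymers from all those algae, and ultrafiltration would concentrate them with the mannan. I could report mannan-rich tanks as empty. I can't make a matching reference, since the mixture is unknown and changes weekly, and no reference rescues a signal of zero. Removal is the remedy to borrow, though changing the buffer alone would leave polymers behind.

Tank water is untested, but on concentrated, desalted diatom exudate these enzymes can fail completely until it goes through anion exchange, perhaps because of fucans. Any negative without that step would be inconclusive.

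So I'll collect salt steps up to 2.5 M NaCl, identify the mannose-rich ones by acid hydrolysis, desalt and digest. I'll measure reducing sugars, since the product is largely mannose-6-sulfate, and freeing mannose would take an exo-acting sulfatase. I'll calibrate with digested pure mannan and correct for column recovery. A spike should add the same signal in eluate as in buffer, and if it adds less, I'll purify further.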